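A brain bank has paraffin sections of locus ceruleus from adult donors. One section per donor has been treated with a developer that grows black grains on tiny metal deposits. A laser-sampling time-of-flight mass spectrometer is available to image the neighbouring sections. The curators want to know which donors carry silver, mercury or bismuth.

Autometallography develops only reactive inorganic deposits, whereas ablation detects any chemical form but needs more metal. Abundant unreactive metal therefore maps without staining, and sparse reactive metal stains without mapping. It follows that neither can screen for the other, so image every donor. Evidence is limited, but expect metal, usually silver, in half or more of unstained cases, and check your own fraction. Since mapped silver need not form grains, attribute grains to it only if potassium cyanide pretreatment, which removes silver, abolishes them on an adjacent section. Follow cyanide safety procedures.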